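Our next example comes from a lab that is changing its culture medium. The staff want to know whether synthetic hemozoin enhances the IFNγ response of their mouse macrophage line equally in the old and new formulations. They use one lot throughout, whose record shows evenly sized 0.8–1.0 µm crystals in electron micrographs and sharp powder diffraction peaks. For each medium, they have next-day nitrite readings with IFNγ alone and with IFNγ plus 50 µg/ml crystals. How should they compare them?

You would worry about the powder if a loosely controlled synthesis had left nanocrystalline clumps, since those can turn a roughly twofold enhancement into a threefold one at the same mass. But look at the lot record. These crystals are already parasite-sized and well ordered, and nobody is making a claim about natural pigment, which would require its own comparison.

The ordinary calculation is therefore right. Subtract each medium's blank, divide the combined treatment by that medium's IFNγ control, and compare the two ratios across independent experiments.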